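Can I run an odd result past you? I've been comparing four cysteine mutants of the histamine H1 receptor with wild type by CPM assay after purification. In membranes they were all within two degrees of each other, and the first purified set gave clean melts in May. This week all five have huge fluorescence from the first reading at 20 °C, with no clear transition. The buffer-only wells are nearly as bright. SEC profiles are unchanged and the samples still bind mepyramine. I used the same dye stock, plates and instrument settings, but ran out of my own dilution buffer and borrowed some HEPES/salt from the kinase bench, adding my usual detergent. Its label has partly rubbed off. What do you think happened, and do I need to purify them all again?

I suspect the borrowed buffer contains DTT or mercaptoethanol, both common in kinase buffers. CPM reacts with free thiols, so it would light up immediately and leave little dye to report unfolding. The bright blanks put the problem in the reagents, and with SEC and binding unchanged, you shouldn't need to purify again.

To confirm it, add CPM to the borrowed buffer and to freshly made HEPES/salt, each with and without detergent, and read after ten minutes at room temperature. If only the borrowed buffer is bright, you have your answer. If brightness follows the detergent, replace that stock. If everything is bright, make fresh CPM in dry DMSO, since it may have deteriorated since May. Ask the kinase bench for their recipe too, as TCEP or BSA can also raise the background.

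Then run wild type in fresh buffer and check it against May's melting temperature before repeating all five on one plate. Protein that has already met CPM is spent, but the undiluted stocks are fine. If you diluted whole stocks into the borrowed buffer, pass them twice through desalting columns equilibrated in your own detergent buffer. In that case recheck binding, because reductant can open the receptor's disulfides and shift the melt.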